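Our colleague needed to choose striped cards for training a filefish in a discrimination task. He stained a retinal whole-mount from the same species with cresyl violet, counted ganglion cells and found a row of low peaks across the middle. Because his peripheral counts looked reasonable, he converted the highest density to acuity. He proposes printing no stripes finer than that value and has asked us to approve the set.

These cards could all be too coarse to reveal the fish's threshold. Vitreous left along the meridian can keep the densest cells from staining, fragmenting a streak and cutting its peak to a half or a third while sparing the periphery. An undercounted peak sets no upper limit on acuity.

The map alone cannot prove this, so he should compare central and peripheral staining before printing. If the middle is pale, he should count a fresh, thoroughly cleaned and evenly stained retina, then extend the cards beyond the recalculated acuity.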